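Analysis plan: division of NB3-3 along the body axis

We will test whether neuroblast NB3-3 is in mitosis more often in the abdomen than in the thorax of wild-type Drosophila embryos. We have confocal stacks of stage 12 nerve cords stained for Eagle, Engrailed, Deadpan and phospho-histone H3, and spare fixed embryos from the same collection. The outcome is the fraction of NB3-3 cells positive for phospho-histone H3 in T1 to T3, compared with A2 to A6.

This panel lacks Msh (Drop), and the thoracic measurement depends on it. A thoracic hemisegment has five Eagle-positive neuroblasts at stage 12, against four in the abdomen. The additional cell, provisionally NB3-4, occupies row three, column three, where abdominal NB3-3 sits. Thoracic NB3-3 is one place more lateral. Selecting by position would therefore compare the mitotic fractions of two different neuroblasts, and none of the existing channels would reveal the mistake.

We will proceed as follows.

1. Stain the spare embryos for Eagle, Msh, Engrailed and phospho-histone H3. Include Deadpan to exclude progeny if a fifth channel is available, but give Msh priority.
2. Select stage 12 embryos with delamination complete. Exclude gnathal and terminal segments, whose arrays differ.
3. Set aside the posterior, Engrailed-positive NB6-4 and NB7-3. Our abdominal total of four includes NB6-4, which is a glioblast there.
4. Locate the remaining Eagle-positive neuroblasts, expecting three in the thorax and two in the abdomen. If one is missing, search for faint or merged nuclei.
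5. Assign the Msh-negative cell as NB3-3. Confirm this rule with Ems antibody in a separate batch.
6. Assign its Msh-positive medial neighbour in the thorax as NB3-4, which also differs from NB3-3 in expressing Eyeless. Assign the anterolateral Msh-positive cell as NB2-4.
7. Check that each embryo's abdomen has no neuroblast positive for both Eagle and Msh medial to NB3-3.
8. Only then score mitosis. For each embryo and region, divide the number of mitotic NB3-3 cells by the number identified, and compare regions within embryos.

Evidence for the fifth cell is limited, and its detection rate is unknown. We will therefore report how often hand scoring resolves all five and list ambiguous hemisegments separately. Each cell's markers will accompany its name, because other maps use NB3-4 differently.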